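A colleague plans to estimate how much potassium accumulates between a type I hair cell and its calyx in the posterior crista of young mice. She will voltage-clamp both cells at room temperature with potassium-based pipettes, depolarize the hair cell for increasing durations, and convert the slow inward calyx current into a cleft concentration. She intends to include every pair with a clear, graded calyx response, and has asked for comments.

Most people would start by selecting pairs with good calyx responses, but that can admit failed recordings. In this preparation, stepping a hair cell pipette that has lost its seal still evokes graded, time-locked calyx currents in at least some pairs, slow component included. Her calculation would turn those into plausible potassium concentrations.

She should select on the hair cell electrode. Before and after each duration series, she should turn off leak subtraction and whole-cell cancellation, apply ±10 mV steps around −100 mV, and record a raw series from −130 to 0 mV in 10 mV increments. A usable pair has a seal above 100 MΩ, membrane capacity transients and nonlinear voltage-gated currents. A completely failed electrode reads roughly 10 MΩ, lacks the transients and gives a straight current–voltage line through the origin. The closing check matters because the calyx may keep responding after the seal gives way.

I recommend going ahead with the inclusion rule changed, so that concentrations come only from sweeps bracketed by two passing checks.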